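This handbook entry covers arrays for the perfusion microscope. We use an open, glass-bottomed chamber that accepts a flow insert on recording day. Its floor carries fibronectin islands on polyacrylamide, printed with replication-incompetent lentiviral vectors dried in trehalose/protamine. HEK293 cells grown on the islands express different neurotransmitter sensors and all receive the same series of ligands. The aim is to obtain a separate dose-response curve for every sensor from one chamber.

The key rule is to leave the chamber unrinsed throughout seeding. Flushing is customary with perfusion equipment, but here it can mix constructs between islands.

1. Request duplicate spots, vector-free islands, and distinguishable neighbours in the layout, so that misplaced expression will be visible.
2. Store the printed chamber on ice and use it that day. Freezing substantially weakens transduction.
3. Do not prime or rinse the chamber. Dried vector seems to stay largely in position until cells land on it, and a flush may drag it onto adjacent islands.
4. Gently dispense cells in complete medium, aiming for about 40% confluence. A forceful stream could disturb the print much as a rinse would.
5. Cover the chamber and let it sit for 30 minutes at room temperature, so that cells settle and begin attaching in still liquid.
6. Transfer it steadily to 37 °C and 5% CO₂ in the seeding medium. Leave unattached cells alone. The gel denies them anywhere to grow between islands, and washing may redistribute cells that have picked up vector.
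7. Fit the flow insert and record on day two or three. Established arrays tolerate perfusion, but by day four the cells form mounds that lift easily.
8. On vector-free islands, divide the fluorescent cell count by the total count. If this is high, look for rough handling or overgrowth before considering a wash.
9. Check that each island's cells respond in step. A few cells relocate even with careful handling, so give less weight to pixels whose time course departs from their island's before averaging.

Omitting rinses is a default based on limited, qualitative experience with these cells and this surface, and its explanation is unproven. When changing cells, buffer or substrate, prepare rinsed and unrinsed chambers from a single printing, and keep the rinse only if it gives cleaner vector-free islands.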